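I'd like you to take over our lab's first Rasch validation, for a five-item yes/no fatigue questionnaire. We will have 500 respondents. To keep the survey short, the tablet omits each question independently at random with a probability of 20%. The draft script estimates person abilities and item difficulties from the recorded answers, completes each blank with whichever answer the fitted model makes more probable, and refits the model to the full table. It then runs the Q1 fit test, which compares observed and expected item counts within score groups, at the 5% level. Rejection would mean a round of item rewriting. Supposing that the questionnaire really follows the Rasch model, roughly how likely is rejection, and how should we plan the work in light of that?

If the model is true, the first answer that comes to mind is 5%, but that assumes the table being tested still follows the model. Let's see whether it does.

The omissions themselves are harmless, since they are independent of everything and only cost information. Five hundred people should also be adequate for Q1 unless some items are extreme. Still, only 0.8 to the fifth power, or about 33%, see every question. Roughly 336 people will therefore share about 500 blanks.

Each of their abilities is estimated from typically three or four answers, and then the blanks are filled. A 65% chance of yes becomes yes every time, so the unexpected answers that Rasch requires never occur in those cells. Each inserted answer also echoes the person's other answers, breaking local independence, and helps determine their score group.

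Could such tidy data simply fit better? They will probably look more reliable, but Q1 detects counts that are too orderly as well as too noisy. Could refitting absorb the distortion? It can partly, by spreading the difficulties apart. Yet each item's filled answers jump from all no to all yes at a threshold, while its real answers follow a gradual curve. One difficulty per item generally cannot match that mixture in every score group. The test also treats all 2,500 cells as real observations.

So I am confident that rejection is inflated, and my rough guess is that it is more likely than not, perhaps two chances in three. That figure is a judgement, and could move considerably with the spread of difficulties and abilities. We would risk rewriting sound items, only to fail again for the same reason.

I would remove the filling step and estimate difficulties by conditional maximum likelihood from the recorded answers. Because ordinary Q1 expects complete rows, we should calculate expected counts from each person's administered items and score, and obtain the p-value by simulating Rasch data with the same blanks and refitting. False rejection should then be near 5%, so rewriting belongs in the schedule only as a contingency.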